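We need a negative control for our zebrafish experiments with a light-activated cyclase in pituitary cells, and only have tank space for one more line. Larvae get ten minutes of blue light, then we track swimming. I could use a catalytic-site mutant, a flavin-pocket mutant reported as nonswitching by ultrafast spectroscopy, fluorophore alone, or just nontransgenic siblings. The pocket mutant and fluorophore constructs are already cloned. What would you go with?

I'd use the tank for the catalytic-site mutant. It matches your line for expression burden, flavin binding and blue-light absorption while removing cyclic nucleotide production, and the extra cloning is small compared with raising a line.

The pocket mutant is riskier because nonswitching by ultrafast spectroscopy doesn't mean enzymatically inactive. Such mutants can retain dark activity or be partly locked on. A lit state that forms too rarely to detect after one flash may also build up under your ten minutes of light. Yours may well be inactive, but I'd choose it only if time is tight and a direct assay shows negligible product in both darkness and sustained light matching your protocol. Otherwise, fluorophore alone is the better fallback, although it misses effects of the cyclase protein itself.

1. Mutate a conserved metal-binding aspartate, keeping the promoter and fluorophore identical.
2. Before raising fish, confirm expression and lack of activity in cultured cells or mRNA-injected embryos, using a cyclic nucleotide ELISA with the active enzyme alongside.
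3. Screen several founders and keep one whose pituitary fluorescence matches your active line.
4. Include nontransgenic siblings from both lines in every run. They need no extra adult tanks and show the swimming and stress responses to blue light itself.
5. Mix genotypes across the plate, track under infrared, and test at a consistent time of day.

Raise the larvae under light with the blue filtered out, and sort by fluorescence after testing, since both room light and screening can activate the cyclase. Record a baseline before illumination to reveal any effect of dark activity.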